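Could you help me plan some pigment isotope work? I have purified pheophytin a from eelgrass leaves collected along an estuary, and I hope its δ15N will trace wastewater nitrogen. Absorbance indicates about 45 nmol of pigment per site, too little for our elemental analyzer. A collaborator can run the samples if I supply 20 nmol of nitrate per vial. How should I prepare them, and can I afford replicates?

You probably can. Start with 5 nmol of pigment per vial, since each molecule has four nitrogens. Budgeting for the poor yields reported with weakly basic persulfate could spend a whole sample on one digest.

Your most important choice is the reagent, which should be 0.05 M recrystallized potassium persulfate in 0.5 M NaOH. It converts even dried vanadyl octaethylporphine almost entirely to nitrate without ultraviolet treatment, so water insolubility need not prevent digestion. Ample base is the suspected reason.

That performance is not established for leaf extracts, so begin with a pooled sample. Irradiate half for six hours with ultraviolet light in dichloromethane and leave half untreated. Dry the aliquots fully in combusted vials, add 1 mL of reagent, seal, and autoclave for 55 minutes at 120°C. Use little solvent, and include full procedural blanks and a standard of known δ15N.

Measure nitrate by chemiluminescence, subtract the blank and divide by 20 nmol. Should recovery disappoint, examine alkalinity first. Keep irradiating your site samples unless both halves agree in yield and δ15N.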